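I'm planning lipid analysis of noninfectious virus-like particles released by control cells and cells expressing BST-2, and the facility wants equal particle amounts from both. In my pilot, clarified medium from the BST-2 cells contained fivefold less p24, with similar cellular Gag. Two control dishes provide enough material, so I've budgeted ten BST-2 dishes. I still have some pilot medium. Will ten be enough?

Ten is probably the minimum. Your ELISA includes free p24, which may be most of the antigen left when BST-2 holds particles back. A fivefold gap in medium can mean twentyfold or more in particles, and twentyfold would require forty dishes. This doesn't appear in every lab, so measure it before scaling up.

Save some of each pilot medium and ultracentrifuge equal volumes through 20% sucrose. Assay the starting medium, pellet and leftover liquid, then convert to amounts. Check that you recovered the input, or a lost pellet will make you order too many dishes.

For each condition, let f be pellet p24 divided by input p24. With equal medium volumes per dish, you need:

BST-2 dishes = 2 × 5 × f(control) / f(BST-2).

Confirm the ratio by blotting serial dilutions of the control pellet beside the BST-2 pellet, watching for altered Gag processing that could skew the ELISA. Finally, match the submitted samples by pellet antigen. That gives similar particle numbers provided Gag per particle is comparable.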